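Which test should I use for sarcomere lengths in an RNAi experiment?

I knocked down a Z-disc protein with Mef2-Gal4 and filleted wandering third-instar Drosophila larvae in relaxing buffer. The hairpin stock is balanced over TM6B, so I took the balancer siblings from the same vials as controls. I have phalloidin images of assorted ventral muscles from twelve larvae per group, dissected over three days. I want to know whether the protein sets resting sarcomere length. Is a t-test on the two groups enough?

Not yet, because sarcomeres lengthen as larvae grow, and third instars vary in size. The bias in a raw comparison is roughly the slope of sarcomere length against fibre length, times the difference in mean fibre length. At a typical 8.5 µm, a 10% mismatch could contribute 0.85 µm. That is pessimistic, since fibres also add sarcomeres, but real effects may be only 1–1.5 µm.

1. Replace your controls. TM6B carries Tubby, which itself shortens sarcomeres. Cross the driver to a control hairpin and pick similarly sized larvae.
2. Image one identified muscle, such as VL3, recording sarcomere length and attachment-to-attachment length. Pin consistently, since stretching increases both.
3. Plot one against the other within each genotype in a pilot. Results are mixed between labs, so check the slope yourself.
4. Fix a common fibre-length window before the main comparison. This is the key step. A range of 400–500 µm is a practical start, but move it to where your groups overlap, and dissect spares. If they barely overlap, collect better-matched animals.
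5. Average eligible fibres per larva, compare genotypes, and report exclusions.
6. Confirm that fibre lengths are balanced inside the window. Fit `sarcomere_length ~ genotype + fibre_length + batch` to the larval means, and test whether slopes differ by genotype. A difference that disappears on matching may reflect size alone.

If the knockdown itself shortens fibres, for example by hypercontraction, matching can hide a real effect. In that case, report matched and unmatched results and compare body mass. Sarcomere counts add no independent support, because equally long fibres with shorter sarcomeres must contain more.

Finally, measure crawling before claiming that your protein sets length directly, since reduced contraction can lengthen sarcomeres. Stain myosin as well, because the A-band can change along with the I-band.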